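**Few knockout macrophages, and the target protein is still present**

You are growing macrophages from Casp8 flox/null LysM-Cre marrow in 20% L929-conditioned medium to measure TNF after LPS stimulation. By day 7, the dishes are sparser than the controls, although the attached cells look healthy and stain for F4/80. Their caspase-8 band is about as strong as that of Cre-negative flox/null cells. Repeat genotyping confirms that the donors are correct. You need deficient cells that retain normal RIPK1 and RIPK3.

Switch to Casp8 flox/flox LysM-Cre donors and replace the conditioned medium with 100 ng/mL recombinant M-CSF. This combination can yield deficient macrophages without blocking necroptosis.

Early progenitors need caspase-8. With a null allele present, one excision may kill them, leaving cells that escaped Cre to populate the dish. Requiring two excisions may postpone complete loss until it is tolerated.

That explanation is untested and results vary between labs, so pilot both changes together. Check yield and confirm deletion by PCR and immunoblot in mature cells, against Cre-negative flox/flox littermates.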